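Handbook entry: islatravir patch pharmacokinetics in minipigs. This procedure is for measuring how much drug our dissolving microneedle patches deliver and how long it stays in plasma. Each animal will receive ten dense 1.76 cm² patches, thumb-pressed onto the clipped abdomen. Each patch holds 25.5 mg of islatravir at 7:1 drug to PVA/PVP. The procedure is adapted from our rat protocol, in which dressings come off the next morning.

1. **Cover the patches and leave them on for 48 hours.** These tips are mostly poorly soluble drug and can need two days or more to dissolve in living minipig skin. Removal at 24 hours takes most of the dose away, and under 1% reaches the circulation. Delivery within a day in rats or excised piglet skin does not carry over.
2. **Set aside unworn patches from the same batch.** They establish the starting load.
3. **Inspect the tips at removal, and assay patches, dressings and skin wipes.** This reveals incomplete release. Most tips should have dissolved, although about 40% of the drug normally stays in the patches.
4. **Sample plasma for at least five days.** With this wear, drug remains detectable for at least that long.
5. **Calculate absorption against intravenous data.** Divide the patch's area under the plasma curve per unit dose by the intravenous equivalent. Load minus residue is only an upper bound, since drug can leave a patch without reaching blood.
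6. **Report each animal separately.** Absorption ranges from roughly 5% to 60%, so show individual values beside the mean.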